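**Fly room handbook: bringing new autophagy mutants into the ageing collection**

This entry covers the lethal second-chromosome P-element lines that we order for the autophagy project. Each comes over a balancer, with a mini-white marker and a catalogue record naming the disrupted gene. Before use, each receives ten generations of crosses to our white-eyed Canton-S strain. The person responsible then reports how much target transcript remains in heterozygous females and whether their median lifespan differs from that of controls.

1. **Maintain the stock as received.** It may contain an uncatalogued insertion held beside the intended one by the balancer. Crossing through females can separate them, and you will need the original if you follow the wrong one.
2. **Establish three PCRs.** Use a transposon primer with a flanking gene primer to identify the allele, an internal pair to detect the element anywhere, and a genomic pair to check the DNA. Always include the original and recipient strains as controls.
3. **Examine eye shade in every generation.** Compare flies matched for age and sex, since both affect pigment. Remaining differences can reflect insertion site or copy number.
4. **Give every shade its own line immediately.** This step matters most. The intended allele may be the faintest, so taking the darkest flies can lose it, while pooling leaves a mixture.
5. **Genotype founders once they have offspring, and select on the junction band.** An internal band alone indicates an insertion elsewhere. Lethality is no substitute, since each insertion can kill homozygotes. If no line has the junction, return to the original stock.
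6. **Cross until carriers give a single pigmented class, then genotype again.** A junction-positive founder may have carried both elements.
7. **Compare transcript and lifespan with wild-type siblings.** Begin with six biological replicates for qPCR, because a true heterozygote may be down by only a quarter. Since ΔΔCt = −log2(expression ratio), that is about 0.4 cycles.
8. **Assay any second-insertion line as an additional control.** It cannot replace the siblings, because its target mRNA may be abnormal too, even around a third higher.
9. **Record what remains untested.** These precautions derive from one stock, jeb[k05644], in which orange marks the allele and red marks another insertion. Pale will not necessarily be right in yours. Use mapping or copy-number measurement to exclude insertions too close together or too alike to sort by eye.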